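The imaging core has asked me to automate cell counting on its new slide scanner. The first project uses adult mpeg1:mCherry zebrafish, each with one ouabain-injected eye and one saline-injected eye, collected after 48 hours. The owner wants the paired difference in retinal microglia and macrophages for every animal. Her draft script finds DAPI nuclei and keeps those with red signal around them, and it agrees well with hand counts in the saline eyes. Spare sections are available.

Agreement in saline eyes tells me little, because nearly all leukocytes there express the reporter. Two days after a destructive lesion, many macrophage-like cells do not. A red gate would shrink the paired difference on any instrument, and so would a gate demanding both mCherry and a second marker.

I need the spare slides immunostained for L-plastin in far-red, away from red photoreceptor autofluorescence. My classifier will accept an intact nucleus whenever L-plastin-positive cytoplasm surrounds it and will reject swallowed pyknotic fragments. I will check it by hand on lesioned eyes. Red intensity gets stored only as an annotation, letting me measure the missed share, for which I have no trustworthy prior figure.

For three or four spaced sections per eye, the script will output 100 × inner retinal cells / µm of outer nuclear layer base. Then I will subtract each saline mean from its partner.

Adjacent slides also need Mpx staining and brightfield H&E scans. Scarce neutrophils and mostly debris-laden, vacuolated cells would justify the label "microglia/macrophages". Failing that, the output column will read "leukocytes".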